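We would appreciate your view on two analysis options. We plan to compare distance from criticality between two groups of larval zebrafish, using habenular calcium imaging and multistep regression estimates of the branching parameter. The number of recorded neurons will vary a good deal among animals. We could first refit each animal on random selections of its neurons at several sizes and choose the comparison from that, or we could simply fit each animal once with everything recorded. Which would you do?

Do the refits first. The single fit relies on the estimator being indifferent to how many neurons you sample, yet in habenula calcium data its value of m sinks as neurons are taken away. Animals with smaller yields could then seem further from criticality than they are.

Choose a ladder of sizes running up to each animal's total. At every size, make many random selections, estimate m from each selection's summed activity, and average. Plot those averages against size, one line per animal.

Lines that are horizontal across your range of yields mean you should use everything recorded, just as in your second option. A line that is still ascending at the animal's total makes that estimate a possible lower bound. In that event, begin by trying a further comparison with all animals at one count, as large as you can manage and averaged over selections. Since this leaves out neurons and low-yield animals, and need not remove all the bias, present the full-data comparison with it. Interpret the group difference if it holds at that count and at others.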